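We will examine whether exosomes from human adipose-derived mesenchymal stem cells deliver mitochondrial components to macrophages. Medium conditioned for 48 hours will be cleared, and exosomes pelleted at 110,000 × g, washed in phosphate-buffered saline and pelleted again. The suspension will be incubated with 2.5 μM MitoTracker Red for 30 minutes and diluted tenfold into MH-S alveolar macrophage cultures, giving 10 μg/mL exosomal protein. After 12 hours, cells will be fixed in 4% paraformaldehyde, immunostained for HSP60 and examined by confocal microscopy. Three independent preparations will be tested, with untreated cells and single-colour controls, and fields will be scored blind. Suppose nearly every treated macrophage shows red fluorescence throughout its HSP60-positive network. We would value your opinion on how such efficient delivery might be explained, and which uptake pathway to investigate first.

The interpretation depends on what enters the culture with the exosomes. Here the wash precedes labelling, and nothing afterwards removes unbound MitoTracker. Diluting 2.5 μM tenfold gives up to 250 nM dye, which is an ordinary working concentration for staining cells directly. The dye crosses membranes, accumulates in polarised mitochondria and, in its fixable forms, is retained after paraformaldehyde.

For this carryover to be negligible, the vesicles would have to sequester nearly all the dye and hold it for 12 hours, since even a few tens of nanomolar can stain mitochondria. That is very unlikely for a small amount of vesicle material with little capacity to maintain a mitochondrial membrane potential. Loosely associated dye could also leak out after uptake. Untreated cells and single-colour controls cannot reveal either route, and independent preparations would reproduce both.

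The pattern itself points the same way. Internalised vesicles should initially give puncta, largely in endosomes and lysosomes, with perhaps limited incorporation into mitochondria. Labelling throughout the network of nearly every cell is what free dye produces, and HSP60 overlap only confirms that the stained structures are mitochondria.

The likeliest explanation is therefore direct staining of the macrophages' own mitochondria, and no uptake pathway should be pursued yet. Genuine transfer remains possible, but this experiment cannot show it. The first test is to carry 2.5 μM dye in vesicle-free buffer through the same incubation and dilution, which will probably reproduce the image. Labelled exosomes should then be purified by size exclusion, alongside an identically processed dye-only sample. Because leakage can persist after purification, delivery is better established with donor cells expressing a mitochondrially targeted fluorescent protein, or by detecting human mitochondrial DNA and proteins in these mouse cells with species-specific assays, using a 4 °C incubation to estimate surface binding. Uptake inhibitors become informative only once such a signal is confirmed.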